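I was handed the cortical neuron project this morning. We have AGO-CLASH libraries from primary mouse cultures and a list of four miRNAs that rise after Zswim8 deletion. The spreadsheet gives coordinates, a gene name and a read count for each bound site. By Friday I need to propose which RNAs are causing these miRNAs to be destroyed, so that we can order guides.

Most chimeras come from ordinary targets, and their numbers depend on expression, binding and ligation efficiency. A real trigger could therefore sit far down my spreadsheet. I will accept modest counts as evidence of contact and look for the extensive 3′ pairing that changes AGO's conformation.

First I need to extend each peak about 10 nucleotides upstream and predict its duplex. I will keep UTR and noncoding sites that have a perfect seed match, no run of more than seven mismatches after it, and six or more consecutive pairs within the miRNA's last 13 nucleotides. The seed match and the 3′-pairing segment must each score above zero in vertebrate phyloP.

Then comes the ordering that decides our guides. I will run RNAhybrid with only the miRNA's 3′ region, put the most negative energies first, and propose about three sites per miRNA for knockdown and then site deletion.

Can I trust this in neurons? Experience differs between labs, so I will run miR-7 too and see whether its known trigger, Cyrano, lands near the top.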